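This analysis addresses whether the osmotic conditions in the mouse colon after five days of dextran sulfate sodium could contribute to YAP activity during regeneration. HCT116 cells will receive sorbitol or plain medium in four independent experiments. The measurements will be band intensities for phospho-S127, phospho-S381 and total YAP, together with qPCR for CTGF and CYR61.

The primary contrast will be 0.1 M sorbitol against medium at 20 minutes, matching the regenerating colon's rise of roughly 100 mOsm/kg. Customary doses of 0.2 M or more increase YAP phosphorylation and would model the opposite response. We predict reduced phospho-to-total ratios and elevated transcripts. Both should require OXSR1, and the reduction should survive NLK knockdown. A weak effect will not justify a higher dose. Because reports from other laboratories conflict, we will verify the reversal using 0, 0.05, 0.1, 0.2 and 0.4 M at constant time and density.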